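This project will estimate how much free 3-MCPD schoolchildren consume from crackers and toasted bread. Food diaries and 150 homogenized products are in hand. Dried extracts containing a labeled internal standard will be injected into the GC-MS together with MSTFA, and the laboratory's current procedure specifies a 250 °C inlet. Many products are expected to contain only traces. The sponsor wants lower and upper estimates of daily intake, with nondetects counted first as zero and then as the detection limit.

Avoidable nondetects would widen the intake range, so we will optimize the inlet first. A hot liner probably expels MSTFA, which boils near 130 °C, before silylation finishes. We will start at 100 °C, expecting only about a third of the full response. If available, a 60 to 250 °C ramp at 2 °C/s with 120 seconds splitless may raise that to about half. Because findings differ among laboratories, we will compare raw areas in quadruplicate from 50 to 250 °C, then verify the chosen setting with low matrix spikes before calculating intakes.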